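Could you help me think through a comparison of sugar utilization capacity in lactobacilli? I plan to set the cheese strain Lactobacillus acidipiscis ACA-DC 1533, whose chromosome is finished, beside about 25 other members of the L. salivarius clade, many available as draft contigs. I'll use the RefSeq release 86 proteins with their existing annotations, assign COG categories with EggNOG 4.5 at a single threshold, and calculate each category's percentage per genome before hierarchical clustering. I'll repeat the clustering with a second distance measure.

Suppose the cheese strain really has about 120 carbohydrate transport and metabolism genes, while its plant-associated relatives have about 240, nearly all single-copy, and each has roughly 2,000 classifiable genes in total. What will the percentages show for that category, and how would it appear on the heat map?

What I am measuring is the share of classifiable proteins assigned to category G, so either the numerator or the denominator could mislead me. Here the arithmetic is 120 out of 2,000 against 240 out of 2,000.

Could I see that gap if the carbohydrate repertoires were really equal? Draft assemblies collapse repeats, so the finished cheese genome might show more transposases, diluting its other categories. But halving the share that way would require doubling its classifiable total, and the totals are about equal. Collapsed repeats could exaggerate its apparent excess in category L, while barely touching single-copy sugar genes.

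Contig breaks or annotation differences might also lose some genes. RefSeq annotation and one EggNOG threshold limit that variation, and losses from the drafts would tend to narrow this gap. The relatives would have to lose about half their carbohydrate genes to erase it, which is implausible for reasonable assemblies.

I therefore expect about 6% for the cheese strain and 12% for its plant-associated relatives, a real twofold difference. On the heat map, its category G cell will sit clearly lower on the colour scale than theirs, and below their z-scores if I scale by category. Both distance measures will display those same values, although the strain's position in the dendrogram also depends on the other categories. I would read this as a smaller carbohydrate transport and metabolism repertoire, with pathway inspection or growth tests needed to say which sugars it can use.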